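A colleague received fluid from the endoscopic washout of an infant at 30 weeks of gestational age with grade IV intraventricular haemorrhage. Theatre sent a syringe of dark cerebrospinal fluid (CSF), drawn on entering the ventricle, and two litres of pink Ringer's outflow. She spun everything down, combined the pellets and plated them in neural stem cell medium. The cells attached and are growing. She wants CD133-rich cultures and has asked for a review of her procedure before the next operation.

The step to change is combining the pellets. Next time, grow the culture from the first syringe alone. Lavage contains some stem-like cells, but expect its cultures to have less than half the CD133-positive share, even after three passages in stem cell medium. Adding it will probably lower purity. Cells shed from the ruptured germinal zone may collect in the standing CSF and leave with the first draw, although that explanation is untested.

The revised procedure is as follows.

1. Have the surgeon draw CSF into a 50 mL syringe on the outflow channel, with minimal suction, before any Ringer's solution enters. Cap and label it.
2. Promptly spin this fluid by itself at 370 × g for 10 minutes. Red cells can stay. Give any backup lavage its own tubes and flasks.
3. Resuspend in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF2 and 10 ng/mL LIF.
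4. Plate on Matrigel or poly-L-ornithine/laminin. Try several starting densities, since none is established.
5. Change the medium at 24–48 hours, looking for small aggregates among the erythrocytes.
6. Reseed at 12,000 cells/cm² at each passage, allowing about four days per doubling.
7. Run flow cytometry at passage 3. Expect roughly 60% CD133-positive cells, varying widely by donor, and no CD45. Some CD34 does not itself mean blood contamination. Most cells should stain for SOX2, nestin and NKX2.1, with little PAX6.
8. If higher purity is needed, sort magnetically for CD133 after expansion, because further passaging is unlikely to raise it.

This advice concerns purity rather than total yield, and it rests on limited experience with preterm grade IV haemorrhage. She can check it by growing both fluids separately from the same infants and comparing them at the same passage.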